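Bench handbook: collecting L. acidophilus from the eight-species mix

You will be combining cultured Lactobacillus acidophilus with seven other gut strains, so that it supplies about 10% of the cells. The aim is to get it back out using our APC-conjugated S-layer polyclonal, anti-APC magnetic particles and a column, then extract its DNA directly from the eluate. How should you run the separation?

Add a warm trypsin-EDTA treatment before the column, because ordinary washing leaves other species behind even with this selective antibody.

1. Label, wash and bind the particles to make the target magnetic.
2. Wash in separation buffer (13,000 × g, 5 minutes) to collect the cells.
3. Resuspend in 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C. This cuts carry-over while preserving fluorescence and capture.
4. Run the column, and examine both fractions by cytometry to track recovery.
5. Plate and 16S-sequence the eluate, since contaminants can persist. Use the preparations that pass.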